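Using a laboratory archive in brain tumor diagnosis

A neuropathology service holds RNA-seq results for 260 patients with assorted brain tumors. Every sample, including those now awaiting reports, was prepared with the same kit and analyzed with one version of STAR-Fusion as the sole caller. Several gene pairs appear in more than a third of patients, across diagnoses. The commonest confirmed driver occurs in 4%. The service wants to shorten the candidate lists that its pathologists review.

All of these calls come from a single program, which settles how recurrence should be counted. Archive frequencies can mislead when several callers are pooled, because one prolific caller's errors can make a pair look common and override good agreement among the rest. Here nothing has been pooled, and there are no votes to compare. The archive describes the behavior of the very program that analyzes new samples, so an ordinary frequency filter is appropriate.

First, bring gene symbols to a common annotation and match pairs regardless of order. Retain orientation, breakpoints and read counts for later interpretation.

Second, count the patients in whom each pair was reported and divide by 260. A patient with several specimens counts once.

Third, remove pairs found in more than 10% of patients, which here means 27 or more. That threshold is comfortably above the commonest driver, at 4%, and catches the pairs seen in over a third of the archive. Reconsider it if referrals shift toward a tumor type defined by one fusion.

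Fourth, deal with rare false calls, which a frequency filter leaves untouched. Exclude probable read-throughs joining genes on the same strand less than 200 kb apart, and ask for at least four supporting reads.

Fifth, place every known pathogenic pair on a separate review list, whatever its frequency, gene spacing or read count. This protects a true fusion of close neighbors, such as FGFR3::TACC3, as well as weak signals from specimens containing little tumor.

Finally, run confirmed cases and diluted positive controls through the procedure, omitting each patient's own entries from the archive. Do this again without the protection for known pairs, noting any step that loses a true fusion, since a novel driver would be exposed to the same loss. Events that the program detects poorly, including internal tandem duplications and intergenic breaks, need their own analysis.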